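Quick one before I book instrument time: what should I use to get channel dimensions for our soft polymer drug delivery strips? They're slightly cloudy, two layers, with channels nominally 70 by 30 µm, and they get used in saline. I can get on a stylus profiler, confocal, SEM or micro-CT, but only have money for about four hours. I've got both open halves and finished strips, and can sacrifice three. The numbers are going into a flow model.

Book the confocal and measure finished strips soaked in saline. Your model needs the wet, bonded dimensions, and both swelling and bonding can change them. Depth matters most, since at this shape a 10% error gives roughly 25 to 30% in resistance.

Soak three strips at their working temperature overnight, or until their mass is steady. Fill them with fluorescent dextran in saline, such as 70 kDa FITC-dextran at 0.1 to 0.5 mg/mL, which enters the polymer less readily than free dye. Mount them wet with the thinner layer against a coverslip, without squeezing.

I'd divide the time like this:

- Spend the first half hour checking that you can see both floor and ceiling through the cloudiness. Use a 20× to 40× water immersion objective with enough working distance, because an air objective makes the depth read about a quarter too small unless corrected.
- Use two and a half hours for stacks at about 1 µm steps, at five positions along each strip, including any visible narrowing.
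- Keep the last hour for the fallback. If the strips are too cloudy, cut them across with a fresh razor and image the cut faces under saline. Slice beforehand if you can spare an end, and discard any sections that look crushed.

The stylus is useful for checking molding consistency on open halves, but it can indent soft polymer and misses bonding effects. Conventional SEM gives dried dimensions. Micro-CT is worth considering if the strips prove opaque, but polymer and saline have little contrast, and it could use your whole budget.

Put the actual cross-section into the model if the roof sags or the corners are rounded, and average resistance along the channel, since narrow stretches dominate. As a free check, weigh the outflow from an intact strip under a known head of saline. A true 70 by 30 µm channel, 1 cm long, should pass about 3.4 µL/min at 50 cm of head and 20 °C.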